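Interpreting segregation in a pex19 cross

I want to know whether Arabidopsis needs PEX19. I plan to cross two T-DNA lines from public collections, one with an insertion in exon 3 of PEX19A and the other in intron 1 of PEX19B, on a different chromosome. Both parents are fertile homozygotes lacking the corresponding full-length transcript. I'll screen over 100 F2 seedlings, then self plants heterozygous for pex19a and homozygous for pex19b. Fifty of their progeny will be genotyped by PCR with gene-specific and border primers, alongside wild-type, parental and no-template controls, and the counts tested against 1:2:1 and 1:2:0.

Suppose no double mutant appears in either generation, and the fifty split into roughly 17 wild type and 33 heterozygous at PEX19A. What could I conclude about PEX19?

Your PCR reports which alleles are present in seedlings that survived to be sampled. If double mutants were viable, you would expect 12 or 13 among the fifty, and the chance of finding none is less than one in a million. Their absence from the F2, where only one in sixteen is expected, adds weaker support. Mistyping is unlikely to hide them, since the pex19a parent shows that your assay recognises homozygotes.

Could an unrelated mutation in these lines be killing them? T-DNA lines often carry extra lesions, but an unlinked lethal would remove all PEX19A genotypes equally, leaving 1:2:1. A recessive lethal tightly linked to pex19a could give 1:2:0, but it would also have killed your fertile homozygous parent. The lesion would have to be both tightly linked and lethal only in the pex19b line's background, which is far less plausible than redundancy between two paralogues. Rescue with either gene would close that small gap.

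The missing class could also reflect failed gametes. However, complete failure through either pollen or ovules would give 1:1 wild type to heterozygous. Your 17:33 fits 1:2 and argues against 1:1 (p about 0.02), although a partial transmission defect remains possible.

You could reasonably conclude that PEX19 is essential, with PEX19A and PEX19B acting redundantly and either sufficient for viability. Double mutants most likely die after fertilisation and before the seedling stage. To call this embryo lethality, open siliques of the selfed plants and look for roughly a quarter aborted seeds, and check whether instead a quarter fail to germinate.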